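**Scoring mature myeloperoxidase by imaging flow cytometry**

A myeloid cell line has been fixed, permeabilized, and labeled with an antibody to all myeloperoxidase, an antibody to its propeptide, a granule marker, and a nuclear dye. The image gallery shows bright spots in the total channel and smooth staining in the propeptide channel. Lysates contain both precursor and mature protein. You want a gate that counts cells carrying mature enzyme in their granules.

Most people would first draw a spot mask on the total channel and count propeptide-negative spots as mature enzyme. However, fixed precursor can retain a fold or binding partner that blocks the propeptide antibody in one compartment. Some or all of the gated spots could then be precursor. Collecting more events will not remove this bias, and a mature band in denatured lysate does not identify the contents of a spot.

1. Obtain related cells that contain precursor but show no mature protein on a reducing blot. This is the decisive step. Do not rely on a protease inhibitor without blotting, since cleavage may continue.
2. Fix, permeabilize, and label control and test cells together. Keep laser power, magnification, compensation, and focus criteria identical.
3. Define a cytoplasmic mask that excludes the nucleus. For each antibody in each cell, calculate 100 × standard deviation / mean pixel intensity. Higher values indicate spottier staining.
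4. Calculate each antibody's Pearson correlation with the granule marker. Because the cytometer gives flat images, use confocal stacks of the same preparations for correlation in three dimensions.
5. Average within each culture, and compare the gap between antibodies across cell lines using at least three independent cultures.
6. If the control also has total-positive, propeptide-negative spots, or no control is available, name the gate "granules without accessible propeptide." State that these may contain mature enzyme, masked precursor, or a mixture.
7. If the gap appears only in cells that process the protein, the mature label gains support. Confirm it by blotting isolated granules or staining with a validated antibody against the cleaved end. Such an antibody would also let you gate directly.

The evidence behind this precaution comes from another protein in one cell background, and masking was not shown directly. Mature protein below the blot's detection limit or off-target binding could also produce spots in the control. Run knockout cells to check specificity, and if you introduced protein from another species, verify that both antibodies recognize both versions.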